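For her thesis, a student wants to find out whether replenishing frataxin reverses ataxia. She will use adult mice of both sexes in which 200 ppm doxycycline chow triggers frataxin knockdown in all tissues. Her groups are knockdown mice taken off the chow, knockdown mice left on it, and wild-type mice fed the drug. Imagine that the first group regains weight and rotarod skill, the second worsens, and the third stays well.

**Question 1. Would this show that returning frataxin caused the recovery?**

No. Mice of this kind can improve while the brain holds only around a quarter of its normal frataxin and heart and muscle regain little or none. Her two knockdown groups differ in both silencing and drug exposure. The wild types show only that animals with normal frataxin tolerate the chow. Since tetracyclines inhibit mitochondrial translation, one possibility is that the drug selectively stresses deficient mice.

**Question 2. What experiment should she run?**

She should induce both genotypes for nine weeks, retain uninduced controls, and match groups for weight and rotarod performance. One group per genotype then spends nine weeks off the drug. The remaining induced mice stay on it and receive an shRNA-resistant frataxin transgene, vehicle or empty vector at week 10. This is the essential addition, because it changes the protein while exposure stays constant.

With intravenous AAV8, she should begin at 0.5–1 × 10^14 vg/kg, measure expression and try adjusting toward normal, although a safe dose that normalizes the brain is not established. She must avoid 3 × 10^14 vg/kg, which floods the heart with frataxin and kills these animals.

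She should take weights weekly, test the rotarod every four weeks, and blot cerebellum, cortex, heart, muscle and liver. Not all labs see the same pattern, so she also needs blots from the time function first improves, run beside continued-knockdown and wild-type tissue.

**Question 3. How should she read the comparison between transgene and withdrawal?**

Recovery on doxycycline shows that replacing frataxin is enough. Recovery only after withdrawal does not convict the drug, because modest frataxin return in cells the vector misses could explain it, as could harm from the vector. She should present tissue levels beside performance for both groups, and base any thesis claim of frataxin-driven reversal on transgene recipients outperforming their on-drug controls.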